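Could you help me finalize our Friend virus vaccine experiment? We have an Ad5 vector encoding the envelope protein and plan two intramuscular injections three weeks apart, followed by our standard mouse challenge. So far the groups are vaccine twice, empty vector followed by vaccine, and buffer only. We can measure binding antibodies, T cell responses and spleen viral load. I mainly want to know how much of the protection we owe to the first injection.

Above all, add mice that receive buffer followed by vaccine, keeping dose, route and dates identical. Empty Ad5 is an active treatment. It ordinarily cuts antibody and CD8 responses to a subsequent Ad5-encoded antigen, which exaggerates the prime's worth. With Friend virus antigens, though, binding antibodies can inexplicably go up, which would hide some of that worth.

Work with mean log titers and loads. Twice-vaccinated minus buffer-first is your headline result. Split it into the vector effect (empty-first minus buffer-first) and the antigen's effect (twice-vaccinated minus empty-first).

The Friend virus exception rests on thin evidence from one mouse strain, and labs disagree. Expect suppression, but estimate the vector effect with two-sided confidence intervals for antibodies, T cells and viral load individually. More antibody need not mean more protection, which has improved only with a capsid-display vector.

Verify exposure by anti-Ad5 serology, and keep buffer-only mice as the challenge baseline. Undetectable virus in two groups cannot show that they are equivalent. Finally, envelope has no known CD8 epitope, so a blank CD8 assay would not demonstrate suppression.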